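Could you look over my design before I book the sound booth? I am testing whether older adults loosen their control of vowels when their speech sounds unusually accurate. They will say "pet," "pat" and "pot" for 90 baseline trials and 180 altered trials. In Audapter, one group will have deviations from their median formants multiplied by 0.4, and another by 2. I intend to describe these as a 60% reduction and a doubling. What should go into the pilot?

Spend most of the pilot finding out whether a 60% reduction is achievable. Doubling may work well while reduction falls far short, because the shifter's own errors matter most when the intended deviation is tiny. About half can survive even at zero, although this needs measuring on each setup.

1. Run gain 0 first, followed by 1 and 2, saving both the spoken and the played audio.
2. Re-extract formants outside Audapter, averaging the middle 40–60% interval of each vowel.
3. Express F1 and F2 in cents from each person's offline baseline median for that vowel, and calculate D = sqrt(c1² + c2²).
4. Divide each person's mean heard D by their mean produced D. Expect about 1 at gain 1, and check for mistracking or steady offsets.
5. Stay at zero unless its ratio is clearly under your target of 0.4. If it is higher, describe the smaller reduction you achieved.

In the main experiment, report everyone's ratio and prespecify excluding reduction participants whose ratio reaches 1. Examine production in bins of about 15 trials, with 95% ellipse areas to distinguish looser control from drift.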